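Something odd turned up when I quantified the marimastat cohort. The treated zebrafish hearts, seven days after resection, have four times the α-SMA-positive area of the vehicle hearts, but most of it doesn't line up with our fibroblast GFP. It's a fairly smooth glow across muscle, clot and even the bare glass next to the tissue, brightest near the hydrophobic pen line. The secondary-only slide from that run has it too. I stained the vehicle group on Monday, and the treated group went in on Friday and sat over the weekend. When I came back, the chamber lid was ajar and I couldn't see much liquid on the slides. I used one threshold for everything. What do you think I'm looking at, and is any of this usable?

You're almost certainly looking at background from the slides drying out over the weekend. Bare glass contains no α-SMA, and the secondary-only slide shows that the glow doesn't need primary antibody. Evaporation leaves a film of protein, thickest near the pen line, which holds fluorescent secondary. Your threshold then counted that film as positive.

The fourfold increase isn't usable, and it says nothing about marimastat in either direction. Background subtraction or separate thresholds won't repair it, because drying also alters real staining, and treatment is completely confounded with staining day. You may still get wound dimensions if the morphology is intact. GFP could be usable too if it is native fluorescence, although drying can dim it, so treat it as qualitative.

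The best fix is to stain spare sections from both groups together, with coded slides and a secondary-only control for each group. Incubate the primary overnight at 4°C in a sealed, level box with wet paper towels, using about 200 µl per slide or enough to cover generously. Follow with secondary for one to two hours at room temperature. If you have to pause, leave the slides submerged in PBS in the fridge. When cutting new sections, put vehicle and treated hearts on the same slide so that any mishap affects both.

Before quantifying, check that the glass is dark and the bulbus or vessel walls are crisp. Set one threshold from the new controls, measure within a consistently defined wound region excluding vessels, and report one value per fish. Score α-SMA in GFP-positive cells separately, since broad MMP inhibition may increase real signal outside your reporter population. Judge fibroblast activation by GFP-positive cell numbers and their postnb or fn1a expression, because after resection these cells activate with little or no α-SMA induction.

If there is no spare tissue, soak off the coverslips and wash overnight at 4°C in PBS with 0.1% Tween 20. That may clear enough haze to show where the positive cells are, but measuring a drug effect would need a new cohort.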